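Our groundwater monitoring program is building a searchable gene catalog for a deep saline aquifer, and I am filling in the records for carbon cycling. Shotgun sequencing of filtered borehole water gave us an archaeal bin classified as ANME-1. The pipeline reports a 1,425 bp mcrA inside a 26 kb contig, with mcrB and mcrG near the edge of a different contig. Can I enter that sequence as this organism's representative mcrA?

Hold the entry, because that gene could be a shortened second copy. In some ANME-1 MAGs, the full 1.7 kb version is cut off beside mcrBG and never annotated. Run blastx on the DNA from mcrG to the contig edge against complete ANME-1 McrA, and examine the short gene's flanks for XerC/XerD-type integrases. If both turn up, catalog a truncated copy and a probable operon copy interrupted by assembly. If too little sequence remains, mark copy number unknown. Few genomes document this pattern, so verify the junctions against your reads.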